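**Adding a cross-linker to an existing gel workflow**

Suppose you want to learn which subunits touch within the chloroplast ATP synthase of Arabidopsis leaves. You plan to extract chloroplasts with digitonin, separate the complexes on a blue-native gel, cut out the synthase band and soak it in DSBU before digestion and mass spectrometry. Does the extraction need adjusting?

**Diagnosis:** Check the order of the steps. Digitonin yields fall with increasing DSBU when chloroplasts are cross-linked before they are solubilized. Work on large assemblies then calls for about 1 mM DSBU, extraction in 1% SDS and masses reported as apparent. Your DSBU goes onto an excised band, when extraction and separation are already over, so it cannot affect either. Extracting with SDS would dissociate the synthase before any links could hold it together.

**Action:** Keep digitonin, run the blue-native gel as usual and cross-link the band as planned.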